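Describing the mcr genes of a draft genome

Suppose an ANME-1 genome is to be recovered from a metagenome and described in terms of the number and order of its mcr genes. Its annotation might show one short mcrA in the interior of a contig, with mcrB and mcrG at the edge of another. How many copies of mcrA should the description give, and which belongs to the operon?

Gene lists come from assembling reads into contigs and then predicting genes, and some assembled coding sequence never reaches the list. Several ANME-1 drafts list only a truncated, integrase-flanked mcrA although another fragment lies unannotated beside mcrBG. Therefore, inspect the short gene's neighbors, search the raw DNA between mcrBG and the contig end against full-length mcrA, and align both pieces to that reference. If they cover the same positions in different surroundings, describe an apparently separate operon copy, likely full-length, and keep the short gene out of the operon map.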